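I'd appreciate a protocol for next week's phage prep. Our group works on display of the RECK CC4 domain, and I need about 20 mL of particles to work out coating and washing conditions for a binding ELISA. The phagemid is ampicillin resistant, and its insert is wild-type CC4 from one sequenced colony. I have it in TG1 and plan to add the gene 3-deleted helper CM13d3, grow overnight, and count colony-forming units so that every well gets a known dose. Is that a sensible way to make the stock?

Superinfecting TG1 with CM13d3 is the standard route, and it falls short when the phagemids carry a randomized CC4 library. Those pools give titers several logs below the parent's, so they are electroporated into DH5alpha that already holds the helper. Your insert, though, is a single wild-type clone. Wild-type CC4 produces well by superinfection, so go ahead as you planned.

1. Start an overnight culture of your verified TG1 clone in rich medium with ampicillin to maintain the phagemid.
2. Dilute it into about 25 mL of fresh medium with ampicillin, and shake at 37°C until the optical density at 600 nm is around 0.5. Actively growing cells at this temperature carry the F pili through which the helper enters.
3. Add CM13d3 at the ratio recommended for your helper stock. Allow about an hour at 37°C with gentle mixing for infection and expression of the helper's resistance marker.
4. Add kanamycin to select for cells that received the helper, keep the ampicillin, and grow overnight under your usual production conditions.
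5. Pellet the bacteria and move the supernatant to a clean tube. Spin again if it is cloudy, since carried-over cells would add colonies to your count.
6. Make tenfold dilutions, infect fresh log-phase TG1, and plate on ampicillin. Include uninfected TG1 to confirm that the recipient cells give no colonies by themselves.
7. Multiply the colony count by the dilution factor, then divide by the volume of diluted phage represented on the plate, in mL. This gives colony-forming units per mL.

For the ELISA, divide the dose you want in each well by that titer to get the volume of stock required. Dilute that amount in blocking buffer and begin your coating and washing series.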